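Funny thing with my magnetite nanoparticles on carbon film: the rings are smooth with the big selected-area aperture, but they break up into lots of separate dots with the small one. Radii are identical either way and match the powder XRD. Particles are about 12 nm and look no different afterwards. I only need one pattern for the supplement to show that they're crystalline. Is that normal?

Yes, that's normal. Each suitably oriented particle contributes a few spots. The large aperture includes so many randomly oriented particles that their spots merge into rings, while the small one includes few enough that you see them individually.

Use the large-aperture pattern for the supplement, since it represents more particles. Add a scale bar in reciprocal nanometres, label the main rings (220, 311, 400, 422, 511 and 440), and note in the caption that the spacings agree with your XRD.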